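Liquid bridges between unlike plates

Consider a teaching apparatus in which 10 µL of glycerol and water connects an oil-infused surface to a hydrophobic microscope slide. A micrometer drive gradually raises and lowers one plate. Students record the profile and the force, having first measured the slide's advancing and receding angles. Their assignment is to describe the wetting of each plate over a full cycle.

Treat the slide as a surface that the experiment itself can alter. Oil spreads along the bridge and reaches it, but the presence of oil does not guarantee slip. A texture retains a continuous film, whereas a plain coating may gather oil into a ridge that holds the contact line. Even chemically similar oils and coatings can behave this way.

The two ends then respond differently. The infused end slides at nearly constant angle. The opposite end hardly moves, and its angle traces a tilted loop with no plateaus, covering about twice the dry range. Both dry-slide and fully lubricated descriptions underestimate this swing.

To characterize the apparatus, first grow and shrink a sessile drop on the slide, before and after oil reaches it. Widening of the angle range signals ridge pinning. Next, graph both radii and both angles against separation, and report those curves. Finally, verify transfer with dye, as the ridge may be too small to see.

Support for this picture is limited to one material combination at slow speeds. Rapid motion, or a solid that sustains an oil film, may change it.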